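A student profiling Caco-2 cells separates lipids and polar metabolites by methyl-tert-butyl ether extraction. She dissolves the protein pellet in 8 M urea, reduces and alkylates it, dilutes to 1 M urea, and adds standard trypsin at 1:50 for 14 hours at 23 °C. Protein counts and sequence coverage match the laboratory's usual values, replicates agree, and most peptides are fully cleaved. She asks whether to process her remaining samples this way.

Room-temperature overnight digestion becomes a concern when butanol/acetonitrile has left protein aggregated on silica beads. In that setting, heat-stable trypsin at 60 °C for 40–60 minutes can identify around a quarter more proteins, and a low missed-cleavage rate can conceal material left behind.

Here, however, the protein was dissolved in urea before the enzyme was added, so there is no bead-bound aggregate. Conventional overnight digestion suits such a solution, and her cleavage figures can be read normally alongside her satisfactory counts and coverage. She should process the remaining samples unchanged.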